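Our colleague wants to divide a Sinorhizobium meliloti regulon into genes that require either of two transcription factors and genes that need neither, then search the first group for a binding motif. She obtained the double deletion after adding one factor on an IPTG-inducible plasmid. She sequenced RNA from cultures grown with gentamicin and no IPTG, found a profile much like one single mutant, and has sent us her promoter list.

Omitting inducer is the customary way to handle such a strain, but it can leave enough factor to activate shared targets. Those promoters would drop off her list, while responses to gentamicin or plasmid burden could add false ones. The motif search would inherit both errors.

Her construction trouble does not prove the plasmid is needed. She should freeze the strain, passage independent cultures in rich medium without gentamicin or IPTG at 1:1,000 daily for several days, and replica plate each passage for the earliest sensitive colonies. After PCR confirms both deletions and loss of the supplied gene, she should sequence the parent, intermediate and cured genomes. Any extra mutation needs two tests: does expressing the intact gene impair the cured strain's growth, and does disrupting it alone alter these transcripts?

She can then rebuild the list from plasmid-free wild type, singles and double in unsupplemented medium, tracking growth. Success is not assured. If only a control loses the plasmid, or cured clones are very sick or suppressor-dependent, she should measure residual factor and label the data as depletion.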